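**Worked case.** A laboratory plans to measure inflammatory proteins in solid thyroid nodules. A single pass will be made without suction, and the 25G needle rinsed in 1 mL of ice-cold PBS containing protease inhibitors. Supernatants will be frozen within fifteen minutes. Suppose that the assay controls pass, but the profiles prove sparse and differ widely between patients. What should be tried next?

Degradation is the obvious suspect, but cold buffer, inhibitors and prompt freezing make it unlikely.

More telling is the mismatch between the volume collected and the volume used to retrieve it. A minute specimen in a large wash leaves many components near the limit of measurement, so a slightly poorer collection erases them altogether. Here the specimen is whatever creeps into one narrow needle, and poor filling could make an inflamed nodule seem quiet.

In healthy cervical lymph nodes, a second pass yields fuller and steadier protein profiles than the first, although it may look bloodier. Support for this is limited, and the proposed reason, that the first puncture releases tissue fluid, is unproven. The thyroid is a different and very vascular tissue, so any benefit must be checked.

The laboratory should pilot two passes into the same nodule with fresh needles. Keep the first 1 mL flush of each separate, spin at 400 g for five minutes, and freeze at −80°C. Process an identical needle of finger-prick blood alongside. Using one detection rule, compare overall abundance, correlation between patients, and the number of proteins absent from matched blood. If the second pass does better, adopt its first flush regardless of colour.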